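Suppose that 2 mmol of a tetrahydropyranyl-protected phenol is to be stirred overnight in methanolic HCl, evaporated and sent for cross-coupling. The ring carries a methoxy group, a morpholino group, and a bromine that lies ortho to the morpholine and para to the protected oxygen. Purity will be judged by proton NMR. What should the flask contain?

The reagent is meant for one bond, but the molecule offers it another. Under such conditions, pieces can be lost or exchanged, and the resulting relatives pass for the product. Enzymologists meet this when iron added to support an oxygenase replaces its peroxide product with an isomer of equal mass, probably by cleaving the oxygen–oxygen bond.

Here the second target is the carbon bearing bromine. Acid probably protonates it, and chloride carries the bromine off, creating a chlorinating mixture. The flask may therefore hold less bromide than it seems to, since the aryl chloride has the same aromatic splitting pattern.

With a methoxymethyl ether of this substitution pattern, HCl can both remove bromine and replace it with chlorine. For the tetrahydropyranyl ether, that is a suspicion to test on a small portion. Look by LC-MS for ions 78 and 44 units below the product's ⁷⁹Br ion, the latter as a 3:1 pair. Alongside it, try the acid that matches the ring halogen. Slowly add 4 equivalents of acetyl bromide in dry methanol at −60 °C, stir cold for 30 minutes and then for about 12 hours at room temperature, and evaporate to the hydrobromide.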